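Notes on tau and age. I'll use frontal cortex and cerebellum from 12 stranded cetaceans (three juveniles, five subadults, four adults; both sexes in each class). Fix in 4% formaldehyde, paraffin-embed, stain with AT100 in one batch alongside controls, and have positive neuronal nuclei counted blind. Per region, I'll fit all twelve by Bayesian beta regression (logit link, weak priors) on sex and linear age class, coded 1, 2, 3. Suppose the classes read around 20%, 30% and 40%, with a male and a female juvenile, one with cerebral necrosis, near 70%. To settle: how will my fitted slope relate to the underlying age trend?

On the logit scale, 20%, 30% and 40% are about −1.39, −0.85 and −0.41, a trend of roughly +0.5 per class. The two juveniles at 70% sit at +0.85, about 2.2 above their class baseline.

Can two animals overturn that? They are two of only three juveniles, at the end of the age range where leverage is greatest. The class means become about 53%, 30% and 40%, and a rough straight-line fit to the logits gives a slope near −0.2. An ordinary beta likelihood will not discount them, weak priors will not restrain them, and sex cannot absorb them because there is one of each.

Necrosis might explain one, but excluding that animal only brings the slope to about zero. I should plot individuals, fit age as categories, and show fits with and without each as sensitivity analyses.

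The slope from all twelve will probably be weakly negative, with a credible interval spanning zero, and will conceal the rise with age seen in the other ten.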